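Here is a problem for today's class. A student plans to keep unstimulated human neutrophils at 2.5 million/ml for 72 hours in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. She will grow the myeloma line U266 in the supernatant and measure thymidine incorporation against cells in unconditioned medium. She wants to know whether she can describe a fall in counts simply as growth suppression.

Before you answer, recall when that description would leave something out. Put fresh, bead-activated human T cells in this kind of supernatant and you have two opposing effects. Medium collected within minutes or at 24 hours makes them divide more, even though plenty of arginase is active by 24 hours. By 48 to 72 hours the enzyme has removed enough arginine to suppress them. Block it from the start, and the 72-hour supernatant drives those T cells well above the control. Their low counts were concealing a stimulus, which is why that experiment calls for a time series with paired inhibitor cultures.

Now look at which cells our student is growing. They are U266 myeloma cells. With this line, blocking arginase only brings proliferation in 72-hour supernatant back to the control level, so there is no concealed boost to account for. Notice also that she is measuring division itself, at the conditioning time she cares about.

Her ordinary comparison answers her question. She should run supernatant against unconditioned medium as planned and report a fall in counts as suppression of U266 proliferation.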